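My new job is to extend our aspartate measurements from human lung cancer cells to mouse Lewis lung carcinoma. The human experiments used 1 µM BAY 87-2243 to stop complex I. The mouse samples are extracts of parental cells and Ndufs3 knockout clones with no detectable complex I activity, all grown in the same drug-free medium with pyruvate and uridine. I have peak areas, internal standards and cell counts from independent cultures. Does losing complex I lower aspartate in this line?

Moving from human to mouse would worry me if the inhibitor dose had come along too, since it might leave complex I partly active. I would then need to titrate against maximal respiration and check specificity in knockouts. Here, though, the mouse cells lost the enzyme's activity genetically and received no drug, so there is no dose to question.

I will do the ordinary analysis. I will normalise aspartate to internal standard and cell count, then report each clone's ratio to parental cells with a confidence interval across independent cultures.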